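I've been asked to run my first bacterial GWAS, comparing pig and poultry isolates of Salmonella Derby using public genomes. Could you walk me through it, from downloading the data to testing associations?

I'd use pyseer on assemblies, but check the phylogeny first. Derby has distinct lineages that track host, with ST39 and ST40 mainly in pigs and ST71 in poultry, so a naive test mostly finds lineage markers.

Select isolates with clear source metadata in EnteroBase or NCBI Pathogen Detection, and download their assemblies with NCBI Datasets. Aim for at least 100 per host, matched by country and year where possible. Confirm the serovar with SISTR, since stored calls don't always reproduce. Check its antigen call too, because the cgMLST label can give an antigenically different relative the same name. Run mlst, and keep assemblies of roughly 4.5 to 5.3 Mb with under 300 contigs. Keep one isolate per outbreak or farm cluster.

Annotate with Bakta, run Panaroo in strict mode, and build a tree from the core alignment with IQ-TREE. Color it by host. If hosts separate almost entirely by clade, GWAS cannot distinguish host from ancestry, so report lineage differences or analyze only mixed lineages.

Code host as 0 or 1 and run pyseer with --lmm, a kinship matrix from the tree, and Panaroo's gene presence table, keeping frequencies of 5 to 95%. Repeat with unitigs to capture smaller variants. Set significance at 0.05 divided by the number of unique patterns, and check the QQ plot for inflation.

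Trust hits that recur on independent branches most, remembering that resistance genes may reflect farm practice rather than host adaptation.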